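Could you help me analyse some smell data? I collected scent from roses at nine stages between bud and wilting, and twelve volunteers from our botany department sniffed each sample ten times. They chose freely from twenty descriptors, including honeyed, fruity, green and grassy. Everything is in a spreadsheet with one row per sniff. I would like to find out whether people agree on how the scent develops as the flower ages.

I would base the analysis on how different the stages smell to each volunteer. Someone who goes from "green" to "honeyed" may be marking the same turning point as someone who goes from "grassy" to "fruity." A descriptor-by-descriptor correlation misses that agreement, and correcting for each descriptor's baseline leaves the mismatch intact.

First, drop sniffs where nothing was smelled and work out each volunteer's descriptor proportions at every stage.

Next, staying within one volunteer, calculate the distance between stages a and b as √Σ(pₐ − pᵦ)², where p is a descriptor's proportion and the sum covers all twenty. Nine stages give 36 distinct pairs.

Then correlate those 36 values between every two volunteers and average the correlations. That is your measure of agreement about scent development.

Finally, plot the distances. If wilted flowers stand far from everything else, repeat the calculation without them, since one obvious contrast can carry the result. Evidence for this approach is limited, so calculate the direct descriptor correlation as well and see how much difference it makes for your roses.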